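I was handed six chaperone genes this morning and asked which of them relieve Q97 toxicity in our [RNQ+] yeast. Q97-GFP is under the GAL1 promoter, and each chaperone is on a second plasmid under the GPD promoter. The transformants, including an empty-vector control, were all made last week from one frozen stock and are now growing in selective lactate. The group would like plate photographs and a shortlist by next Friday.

My first question is whether each chaperone will be there when Q97 appears. Timing causes trouble when both genes depend on galactose, because Q97 aggregates within hours, while the suppressor is still accumulating. A real suppressor may then give only a few colonies, and it can take an overnight galactose preculture to see even rescue.

These chaperones are driven by GPD, which is constitutive. The cells have been making them throughout growth in lactate, so there is no delay to make up for. I will spot directly.

I will bring three independent transformants per construct to the same density, make tenfold dilutions, and spot them on selective glucose and galactose at 30°C. Glucose will show whether loading was equal. A gene goes on the shortlist if its transformants consistently outgrow empty vector on galactose.

Afterward I will retransform the hits and check that they still make Q97-GFP. I will also compare Rnq1 in supernatant and pellet, since a continuously expressed chaperone might have rescued by depleting prion seeds.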